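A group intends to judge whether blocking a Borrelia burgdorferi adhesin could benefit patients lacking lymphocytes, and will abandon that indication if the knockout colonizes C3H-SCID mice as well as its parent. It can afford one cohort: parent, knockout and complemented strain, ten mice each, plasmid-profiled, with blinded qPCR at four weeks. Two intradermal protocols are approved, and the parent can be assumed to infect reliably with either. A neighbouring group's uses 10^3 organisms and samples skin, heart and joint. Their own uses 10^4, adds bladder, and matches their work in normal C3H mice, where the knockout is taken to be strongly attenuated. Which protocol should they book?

The result that ends this programme is equal colonization by knockout and parent, so the protocol must make equality hard to obtain for the wrong reason. An adhesin may help spirochetes survive the first days in skin, resist innate clearance or seed distant tissues. Such a defect can appear mainly as a higher infectious dose. Once enough organisms are injected to pass that bottleneck, the survivors can multiply without antibody control in a SCID mouse, and by four weeks their burden may have caught up with the parent's.

Strong attenuation at 10^4 in normal C3H mice seems to show that this dose is low enough. However, that attenuation could combine an early defect with subsequent clearance by lymphocytes. Removing lymphocytes might lower the knockout's infectious dose to somewhere between 10^3 and 10^4 while leaving it well above the parent's. The higher inoculum would then show full colonization, although the adhesin still mattered at smaller exposures. This is a risk rather than a prediction, but with only one cohort the error would never be discovered.

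Matching the earlier dose would be valuable if the aim were to attribute the attenuation to adaptive immunity. The decision here is whether the adhesin matters in a host without lymphocytes, and the comparison among the three strains within the SCID cohort answers that directly. Bladder adds one more site of dissemination, but skin, heart and joint already cover the main disease targets, and an extra tissue cannot be relied on to reveal a defect that the dose has overwhelmed.

The usual objection to a small inoculum is patchy infection of controls, which is excluded because the parent infects reliably at either dose. Plasmid profiling and complementation address unrelated losses of infectivity, while blinding protects the measurement. Ten mice per strain can reveal a large defect, and equality at the lower dose would be a stronger reason to abandon the indication.

The group should book the neighbouring group's protocol, using 10^3 organisms and sampling skin, heart and joint.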